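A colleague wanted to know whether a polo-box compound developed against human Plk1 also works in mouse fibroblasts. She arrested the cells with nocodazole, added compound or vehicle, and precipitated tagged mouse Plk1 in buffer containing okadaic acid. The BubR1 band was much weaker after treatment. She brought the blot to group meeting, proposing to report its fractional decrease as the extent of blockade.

That decrease could exaggerate blockade. Even with both additives, a third to over half of BubR1 recovery can vanish indirectly, probably because inhibiting Plk1 weakens priming by Cdk1. She should quantify phosphorylated PBIP1/CENP-U, which Plk1 primes itself, divide by precipitated bait, and report 1 − (treated ratio/vehicle ratio), provided the phosphorylated form holds steady in the input. She also needs a mouse Plk1 mutant that binds phosphopeptide but fully resists the compound. Anything lost from that bait is indirect or off-target. Findings differ among laboratories, so she should test both partners on it.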